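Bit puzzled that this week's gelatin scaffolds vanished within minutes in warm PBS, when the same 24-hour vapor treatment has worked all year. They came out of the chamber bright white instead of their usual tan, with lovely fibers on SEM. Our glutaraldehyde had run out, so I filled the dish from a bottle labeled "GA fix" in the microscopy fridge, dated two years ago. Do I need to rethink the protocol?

Your protocol is very likely fine, and the bottle is the problem. Microscopy fixative is usually only about 2 to 2.5% glutaraldehyde in buffer, whereas vapor crosslinking typically uses 25 or 50% stock, so it would give off far less vapor. Two years in buffer will probably have weakened it further through polymerization. The tan color comes from glutaraldehyde reacting with gelatin's amines, so white mats that dissolve in minutes were barely crosslinked. The SEM fits too, since untreated fibers often look the best.

Get fresh stock at your usual concentration, or borrow some, as the microscopy people may well have sealed ampoules of 25% EM grade. Empty the old fixative into chemical waste, clean the dish, and run your normal volume for 24 hours in the hood. I wouldn't try to compensate with a longer exposure to the old bottle, because you don't know its strength or what else is in it. Check the recipe with its owner before disposal, since some fixatives contain cacodylate, an arsenic compound.

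Any of this week's scaffolds that haven't been wetted can probably be rescued by repeating the treatment with fresh stock. Keep them in a desiccator until then. Include an offcut, and put it in PBS at 37 °C afterward, ideally beside a piece from an earlier good batch. If it has turned tan and is intact after an hour, you have your answer, though I'd leave it overnight before committing cells. Air out and quench the scaffolds as usual, and note the double treatment if they're going into a quantitative comparison.

Should fresh stock also leave them white, check the chamber seal, then whether the room has turned colder or the mats were stacked so that vapor couldn't reach them. Only after that would I look at a change in gelatin lot. It's worth keeping the offcut test for every batch, as it catches a failed run before you spend SEM time on it.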